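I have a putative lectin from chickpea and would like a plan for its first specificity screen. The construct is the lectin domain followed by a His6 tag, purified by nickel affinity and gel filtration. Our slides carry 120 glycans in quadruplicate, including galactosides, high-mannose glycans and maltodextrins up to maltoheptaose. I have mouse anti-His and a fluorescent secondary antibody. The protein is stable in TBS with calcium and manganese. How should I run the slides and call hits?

An ordinary screen will do. Maltodextrin spots need special handling when a protein is fused to maltose-binding protein, because that tag can bind them even in 10 mM maltose and calls for maltotriose as a competitor. Your construct carries only His6, which has no sugar-binding site. Leave competing sugars out, since they could hide a real preference for glucose or α-glucans.

1. Prepare TBS at pH 7.4 with 0.1% BSA and the calcium and manganese concentrations that already suit your protein.
2. Block and rinse the slide according to the supplier's directions.
3. Prepare a few lectin concentrations, such as 2, 10 and 50 µg/mL, so that you can see weak binding while keeping strong signals on scale.
4. Premix each with anti-His and the secondary antibody for about 15 minutes. Clustering the lectin helps reveal weak interactions.
5. Make an antibody-only mixture for a separate subarray. This identifies glycans bound by the detection reagents.
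6. Apply the samples for about an hour at room temperature in a dark, humid chamber.
7. Wash twice with metal-supplemented TBS containing 0.01% Tween-20 and once without detergent, then spin dry.
8. Scan at a gain that avoids saturation. Inspect the image for dust and printing defects, and subtract local background.
9. Accept glycans that are positive in all four spots and negative with antibodies alone. Check that their signals rise or plateau as the lectin concentration increases.
10. Compare the accepted glycans for shared terminal sugars and linkages, and confirm the leading candidate by inhibition with the soluble sugar or by a solution binding assay.

If maltodextrins meet these criteria, treat them as candidate ligands of the chickpea lectin, just as you would any other hit.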